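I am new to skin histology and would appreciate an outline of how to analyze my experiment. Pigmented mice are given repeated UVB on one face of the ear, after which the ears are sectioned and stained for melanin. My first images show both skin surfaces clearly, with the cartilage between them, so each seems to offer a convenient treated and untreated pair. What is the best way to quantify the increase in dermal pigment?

Build the analysis around separate, unirradiated animals. The surface facing away from the lamp is not necessarily unchanged. In C57BL/6J mice, its dermal melanin drops below the normal level as the exposed side darkens, and the amount across both stays close to normal. Treating the two as a treated and untreated pair would count that drop as part of the increase.

First, set up matched mice that undergo the same handling without UVB. Put their sections through the same staining run and threshold as the treated ones. A covered opposite ear is only supporting evidence, as systemic treatments can darken it.

Second, use the cartilage to divide each image, and trace the epidermis and dermis separately on both sides.

Third, record the area fraction and the melanin-positive area per millimeter of ear length in all four regions. Use the latter for totals, since it is additive and is not diluted when skin thickens.

Fourth, reduce the sections to one average per region per mouse. Take the group means for exposed dermis, E, and shaded dermis, S, and for the same anatomical faces in shams, E0 and S0.

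Fifth, present E/E0 for the exposed change, S/S0 for the shaded change and (E + S)/(E0 + S0) for the overall change, each with a confidence interval. Do likewise for the epidermis, where you can expect an overall rise with little change on the shaded side.

Finally, let the total decide whether you claim a net dermal increase. If the faces move in opposite directions and the total holds, report an altered distribution. A nonsignificant change does not prove that pigment was conserved, and movement through the cartilage has not been shown. With no shams, you can claim only asymmetry.

All of this evidence originates in one laboratory, and your strain or dose may behave differently, so inspect your own S/S0 before interpreting any within-ear ratio.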